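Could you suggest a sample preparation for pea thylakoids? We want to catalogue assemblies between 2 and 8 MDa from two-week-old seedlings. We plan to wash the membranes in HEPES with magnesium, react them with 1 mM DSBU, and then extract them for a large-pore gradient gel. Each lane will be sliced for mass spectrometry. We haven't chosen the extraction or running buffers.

The order of your steps affects that choice, because the membranes will be covalently reinforced before they meet detergent. Gentle extraction normally protects weak contacts. Once those contacts are bonded, the harder problem can be getting anything into solution.

In cross-linked Arabidopsis chloroplasts, digitonin releases little, and dodecyl maltoside yields mostly material below 2 MDa. The links probably fasten the protein-rich membranes to one another. If your pea thylakoids behave likewise, either detergent would leave your catalogue short of the very assemblies you want.

I would start with SDS and trust the cross-links to keep partners together. Mix the suspension with an equal volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. After 20 minutes at room temperature, spin for two minutes at 20,000 × g. Load without Coomassie, and replace the dye in the cathode buffer with 0.1% SDS. Since pea needs its own check, run digitonin and unlinked SDS lanes alongside, and choose by protein intensity and cross-link counts in your target slices.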